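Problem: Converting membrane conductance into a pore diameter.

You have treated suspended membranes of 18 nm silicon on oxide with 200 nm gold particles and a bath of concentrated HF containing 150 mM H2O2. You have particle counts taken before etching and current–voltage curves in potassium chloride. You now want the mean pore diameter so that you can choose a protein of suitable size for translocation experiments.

Check first: Dividing conductance by particle count and applying a cylindrical model assumes one round hole per particle. Your bath probably made slits. Although it is HF-rich enough for bulk silicon, it lets large particles wander across a thin film, leaving cuts narrower than 10 nm but sometimes micrometers long. A fitted diameter would be meaningless. Look for these cuts in SEM views spanning several micrometers.

Remedy: Remake the membranes with only 20 mM peroxide, leaving the HF concentrated.

1. Combine 160 volumes of water, 320 of 49% HF and 1 of 30% H2O2 just before use.
2. Shield backside oxide and apply 10–20 µL for about a minute. Follow full HF precautions, because even slight skin contact can be fatal.
3. Inspect a spare chip, since support for the recipe is only qualitative. Should slits persist, halve the peroxide alone.
4. Count circular oxide undercuts by differential interference contrast to obtain the pore number.

Then fit the conductance and compare it with TEM diameters, expecting roughly 4–5 nm.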